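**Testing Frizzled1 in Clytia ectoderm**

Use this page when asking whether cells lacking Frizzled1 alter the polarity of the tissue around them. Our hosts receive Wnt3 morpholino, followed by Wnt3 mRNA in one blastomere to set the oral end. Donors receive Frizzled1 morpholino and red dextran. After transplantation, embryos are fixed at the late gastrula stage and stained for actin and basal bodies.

1. **Graft control donors in every session.** Incomplete integration can create an aboral pole that redirects distant host cells without Frizzled1 depletion. It happens sporadically, so a few normal controls prove little.
2. **Take deep stacks without squashing the embryo.** Compression and projection disguise raised tissue.
3. **Grade the actin before seeing polarity.** This is the decisive check. Compared with intact ectoderm, a bulge, a radial rosette or a smooth collar of elongated cells fails the graft.
4. **Interpret only passing grafts as gene effects.** Log and examine failures by treatment, because the morpholino could affect incorporation.
5. **Measure the gap to the Wnt3 clone.** A close source can suppress reversal and give a false negative.
6. **Summarise each side separately for each embryo.** Take circular means of atan2(Δy, Δx), centroid to basal body, listing offsets below 1 µm as unpolarised. False poles turn cells radially, whereas core polarity knockdowns reverse the aboral side and preserve the oral side and flanks.
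7. **Repeat by injecting one blastomere at about 16 cells, with tracer.** The reference patterns have little replication, and persistence in flat, unoperated tissue provides an independent check.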